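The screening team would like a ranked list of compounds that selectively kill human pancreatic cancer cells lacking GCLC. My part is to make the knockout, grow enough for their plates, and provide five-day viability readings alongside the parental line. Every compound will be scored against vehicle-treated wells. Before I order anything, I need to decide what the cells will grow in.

My ranking needs living vehicle controls. Unsupplemented, most of these knockouts die within four days, partly through caspases, and vitamin E doesn't prevent it. Fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol largely does. Because results differ between labs, I'll withdraw both from spare wells and read propidium iodide at 72–96 hours, with and without 10 µM vitamin E, using an xCT knockout as the rescue control. Expecting no rescue of my knockouts, I'll clone in the two supplements and screen both lines in that same medium.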